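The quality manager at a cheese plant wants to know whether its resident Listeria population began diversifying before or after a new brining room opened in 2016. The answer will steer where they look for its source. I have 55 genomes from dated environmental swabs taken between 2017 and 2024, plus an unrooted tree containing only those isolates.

Before or after depends on the ancestor's date, which depends on where the root sits. Regression rooting, as in TreeTime or rtt, neglects shared descent and can misplace it. Upwards of a fifth of such fits may fail diagnostics under a sound clock, versus a few percent with joint estimation.

I'll estimate both together, using substitution counts in `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, then compare the root's credible interval with 2016. Those rough rates come from simulations and don't reveal which way dates shift, so I'll run DiagnoDating before advising the plant.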